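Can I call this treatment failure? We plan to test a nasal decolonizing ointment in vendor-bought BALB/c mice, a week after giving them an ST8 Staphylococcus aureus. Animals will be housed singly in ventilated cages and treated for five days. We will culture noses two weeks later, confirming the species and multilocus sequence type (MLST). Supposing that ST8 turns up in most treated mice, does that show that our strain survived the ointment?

Best answer: Most people would ask about reinfection from untreated cage mates, but single housing takes care of that. Look instead at how you recognise your strain, which is by a feature never shown to be exclusive to it in these animals. A label that works in one setting often covers extra populations in another, and their behaviour gets assigned to the intended one. Worm researchers meet this when a promoter trusted to act only in neurons turns on in the ageing gut, so that a "neuronal" lifespan effect could be intestinal.

Your label is ST8, and your extra population is whatever arrived with the mice. You could overstate your strain's survival, or report on a strain that never established at all.

Commercial mice can already carry S. aureus, including ST8, and MLST's seven conserved genes won't separate those residents from yours. Such mice may yield only the resident. Take nasal and fecal cultures from each shipment before inoculating, freeze the isolates, exclude cages with carriers, and keep sham-inoculated controls. Then sequence the spa repeat region of several colonies per mouse, before and after treatment, alongside your stock. A different spa type points to another strain. If a resident shares yours, compare whole genomes before saying what survived.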